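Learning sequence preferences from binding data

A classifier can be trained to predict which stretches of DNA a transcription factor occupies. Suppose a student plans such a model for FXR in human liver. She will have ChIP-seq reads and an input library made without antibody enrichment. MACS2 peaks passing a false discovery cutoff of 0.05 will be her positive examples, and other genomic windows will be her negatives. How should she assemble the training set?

A classifier learns whatever distinguishes its examples, including technical bias, so the peak list needs attention before the model does. Simply supplying input does not ensure clean positives. In one human liver FXR dataset, MACS2 reports about eight times as many peaks with input as without it at this cutoff. Whether deep, well-matched inputs do the same remains an open question. A similar rise here would make most training labels depend on the control.

The student should call peaks twice, altering only whether input is supplied, and remove blacklisted artifact regions from both outputs. She can isolate the additions with `bedtools intersect -v -a with_input.bed -b without_input.bed`. She should then compare how often the established FXR motif occurs in these peaks and in random regions matched for length and GC content. Ranking by height is no substitute, because noise peaks are also selected for plentiful reads.

Few additions, or clear motif enrichment, justify training on the input-controlled list. If additions are mainly flat and motif-poor, the first thing to try is a better input, or the no-control list with input pileups excluded. She should train on that alternative if it keeps known FXR targets and shows better peak shapes and motif enrichment.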